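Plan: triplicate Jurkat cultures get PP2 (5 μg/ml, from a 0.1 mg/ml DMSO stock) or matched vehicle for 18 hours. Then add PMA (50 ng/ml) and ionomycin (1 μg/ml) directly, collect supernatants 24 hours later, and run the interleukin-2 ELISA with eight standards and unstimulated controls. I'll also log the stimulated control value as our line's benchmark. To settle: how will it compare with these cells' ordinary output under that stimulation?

I first want to know how much solvent the control receives. Going from 0.1 mg/ml to 5 μg/ml is only a twentyfold dilution, so both arms contain 5% DMSO, roughly 0.7 M. At 0.1% I would expect little effect, but Jurkat growth and function commonly suffer at around 1 to 2%. Because the stimulants are added directly, these cells sit in 5% for 42 hours.

That should impair signaling and protein production and probably kill many cells, with damage underway before stimulation begins. Matching the vehicle makes the exposure equal, but it doesn't make the control normal. My standards could look perfect and my unstimulated wells appropriately blank without revealing the problem.

I therefore expect the stimulated control to give far less interleukin-2 than these cells ordinarily do, possibly near the detection limit. I shouldn't log it as the benchmark, and the PP2 comparison would be unreliable too. I would make a 5 mg/ml stock, dilute it 1:1,000 for 0.1% DMSO, and match that in the vehicle arm. I would also check viability at harvest and take the benchmark from stimulated cells given no pretreatment solvent.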